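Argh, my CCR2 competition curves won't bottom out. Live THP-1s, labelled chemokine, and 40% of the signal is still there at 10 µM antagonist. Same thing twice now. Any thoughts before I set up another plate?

My best bet is that the remaining 40% is chemokine bound to glycosaminoglycans or taken up by the cells. The other strong possibility is an allosteric antagonist that cannot fully displace it. Before another full curve, compare tracer alone, 10 µM antagonist, a chemically unrelated CCR2 antagonist and a hundredfold excess of unlabelled chemokine, both at your usual temperature and at 4 °C. Include unstained cells, and CCR2-negative cells if you have them.

1. If both antagonists leave the same floor even in the cold, suspect binding outside CCR2. Use tracer at or below its Kd, include 0.5% BSA, and try heparin at 1 to 100 µg/mL, checking that specific binding survives because heparin also binds chemokine. Unlabelled chemokine can compete at glycosaminoglycans too, so a reference antagonist defines nonspecific binding better. Subtract the unstained signal first, since THP-1 autofluorescence can be substantial with a fluorescent label.

2. If the floor drops in the cold, it is probably uptake, as monocytes scavenge chemokine quickly and internalised label cannot be displaced. Preincubate with antagonist for 30 minutes, then bind for about two hours at 4 °C and wash cold. A brief acid wash can confirm this, because internalised label resists stripping.

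3. If the other competitors reach background but yours levels off at 40%, partial allosteric inhibition is plausible. CCR2 has an intracellular antagonist site, so check what is known about your compound. Let the bottom of the fit float and report maximal inhibition alongside the IC50.

4. If only your compound falls short and its curve is still descending or erratic, suspect low potency or poor solubility. Make fresh dilutions in DMSO, look for precipitate, and leave out serum, which can bind the compound.

If the floor proves to be reproducible nonspecific binding, a 60% specific window is perfectly usable, so subtract it and carry on. If it is too noisy, switch to a CCR2 transfectant with its parental line as the control.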